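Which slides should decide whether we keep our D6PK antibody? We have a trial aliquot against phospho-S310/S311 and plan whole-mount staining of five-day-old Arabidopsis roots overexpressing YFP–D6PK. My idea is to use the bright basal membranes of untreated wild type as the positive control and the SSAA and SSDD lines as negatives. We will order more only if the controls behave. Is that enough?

That plan would reject a working antibody. It leaves untreated wild-type YFP–D6PK unstained at the plasma membrane, yet stains SSDD there because it also recognizes aspartate at those sites.

Make your positive control wild type given 10 µM brefeldin A for 30 minutes, which produces stained internalized protein. Include a mock and identically treated d6pk d6pkl1 d6pkl2 roots. If blots show phosphate dependence, and internal staining appears with YFP in treated wild type while the knockout gains none, order more, regardless of blank wild-type membranes or stained SSDD.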